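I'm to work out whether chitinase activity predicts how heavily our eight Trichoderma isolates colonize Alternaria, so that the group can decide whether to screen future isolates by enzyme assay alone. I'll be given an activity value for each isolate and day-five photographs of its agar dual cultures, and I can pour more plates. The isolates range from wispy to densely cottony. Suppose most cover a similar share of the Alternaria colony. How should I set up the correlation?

The obvious move is to plot percent coverage against enzyme activity, but coverage may be the wrong response variable. A photograph can't measure depth or buried growth. If my cottony isolates put more fungus into the same area, I could get a flat line and reject a useful screen. Such a mismatch is known in one engineered T. guizhouense strain, and the evidence is thin, so I need to check ours.

I'll set up three or four fresh plates per isolate and measure coverage from images five days after adding Trichoderma. Then I'll take each entire Alternaria colony, with the growth on top, and extract DNA. Absolute qPCR against known standards will give me Trichoderma copies per colony, using specific primers validated for all eight isolates.

Spores and dead cells count too. If high values coincide with sporulation, I'll repeat with an earlier harvest before reading them as hyphae.

I'll plot activity against copies and against coverage separately, with one mean per isolate. If the plots disagree, I'll show both, and I won't reject the enzyme screen on coverage alone.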